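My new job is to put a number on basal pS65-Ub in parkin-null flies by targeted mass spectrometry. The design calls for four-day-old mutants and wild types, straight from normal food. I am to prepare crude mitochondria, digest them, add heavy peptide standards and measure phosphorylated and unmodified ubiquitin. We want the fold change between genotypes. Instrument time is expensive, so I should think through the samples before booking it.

The starting material matters more than the instrument. Crude mitochondrial fractions from untreated young parkin nulls show no substantial rise in pS65-Ub, and that holds for mass spectrometry as well as blots. Yet the accumulation is obvious on a blot of whole flies. I could end up with a precise ratio that badly misrepresents the animal. If the marked mitochondria are going out with the discarded material, extra sensitivity will not bring them back.

A western should therefore come first.

1. I'll collect one batch of mutants and one of wild types, and divide each between our mitochondrial prep and direct lysis.
2. For lysis, I'll put 5–20 flies into 180 µL of cold RIPA, made with 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, plus protease and phosphatase inhibitors.
3. I'll beat them with 1.4 mm ceramic beads three times for 10 seconds, cooling between rounds, then give them 10 minutes on ice.
4. I'll spin for 5 minutes at 21,000 × g, move the supernatant to a clean tube and spin for another 10.
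5. I'll run 30 µg of every preparation on one gel and image the membrane at one exposure. A Pink1-null lane will tell me which signal is real.
6. I'll ask whether the mutant's lead over wild type in lysate carries through to the fractions. A faint smear in the mutant pellet won't count as a pass.

I expect our crude prep to fail this test. Taking lysate to the spectrometer will mean removing the detergents and probably enriching phosphopeptides, so I'll need a pilot to see that the difference on the blot survives those steps too. I'll run the western this week and, unless the fractions pass, book only a short pilot session for whole-fly digests.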